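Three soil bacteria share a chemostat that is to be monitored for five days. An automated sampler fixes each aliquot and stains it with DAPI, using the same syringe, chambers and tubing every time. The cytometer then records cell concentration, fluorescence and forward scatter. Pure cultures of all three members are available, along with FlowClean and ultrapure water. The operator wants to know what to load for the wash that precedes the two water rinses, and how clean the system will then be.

Dilute the FlowClean to 1% by mixing 5 mL with 495 mL ultrapure water. The reason follows from the two things that each sample can inherit.

The first is cells. Suppose a fraction f of the preceding concentration P appears in the next measurement. A cell-free blank then reads B = f × P, so percent carryover is 100 × B / P. Water alone probably leaves adherent cells behind, but f does not fall steadily as cleaner strength rises. Neat FlowClean does little better than water, while 1% can help considerably, depending on the species.

The second is probably cleaner. If a fraction r survives rinsing, a wash of strength c exposes the next sample to roughly r × c throughout incubation. FlowClean contains protease and detergent, and a hundredfold dilution cuts that exposure about a hundredfold. This mechanism is inferred, but it would explain why neat and 10% solutions can alter fingerprints and imitate community change. Extra strength therefore adds risk without reliably lowering f.

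After every measurement, send the 1% solution through all sample-contacting ports, chambers and tubing, the syringe and the cytometer connection. Follow with two ultrapure water rinses.

To estimate f, alternate each species at working density with water through the complete workflow for about ten pairs. Expect roughly 1–4%; 0.1% is unrealistic. A population at a few percent of its preceding concentration may thus be entirely inherited.

Because f says nothing about distortion, also compare DAPI versus forward-scatter patterns against water-only washing and manual preparation. Keep the weakest solution that gives near-minimal carryover with patterns inside replicate variation. Check stability with pre-fixed cells, remembering that prolonged stirring can split aggregates, and allow three to four hours for counts to settle.

The evidence covers few organisms and leaves weaker solutions and extra rinses unsettled. Revalidate for other stains, cleaners or sticky samples, and continue routine cytometer maintenance.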